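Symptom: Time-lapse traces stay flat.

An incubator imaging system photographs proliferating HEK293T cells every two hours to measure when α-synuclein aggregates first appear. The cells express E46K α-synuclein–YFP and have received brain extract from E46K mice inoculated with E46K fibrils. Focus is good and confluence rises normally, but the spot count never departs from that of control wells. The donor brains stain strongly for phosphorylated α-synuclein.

Change the reporter before adjusting the imager. Even a perfectly matched reporter can miss these seeds, possibly because cell division outruns aggregate growth, and taking more frames cannot correct that. Use full-length α-synuclein–YFP with both E46K, to suit the seed, and A53T, to hasten assembly. The mechanism is still a hypothesis, so record both lines side by side for about four days with stain-positive and control-inoculated brain. Plot aggregate fluorescence per cell, and keep the line that rises most clearly above its own control trace.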